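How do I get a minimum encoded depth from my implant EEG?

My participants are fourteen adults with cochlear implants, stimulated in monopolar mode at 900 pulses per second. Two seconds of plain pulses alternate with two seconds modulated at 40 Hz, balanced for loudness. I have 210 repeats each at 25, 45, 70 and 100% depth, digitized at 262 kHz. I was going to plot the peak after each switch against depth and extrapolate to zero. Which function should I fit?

No function is likely to help. That peak is the cortical change response, and most implant users lose it below full depth while still encoding the modulation. Your intercepts would be too high or undefined. Fortunately, the same trials let you test the 40-Hz steady-state response, which often survives at much shallower depths.

1. Inspect the raw traces to confirm that each pulse artifact ends before the next pulse. Your sampling rate should allow this.

2. Reference the mastoid on the unstimulated side to Cz, since channels near the implant stay contaminated. Replace everything from −100 to +900 µs around each pulse onset with a straight line before you filter.

3. Bring everyone back for roughly five minutes per frequency of 100% modulation at 34, 37, 40 and 43 Hz. This matters because artifact alone can pass the statistics. Fit unwrapped phase lag in degrees against frequency. Slope/360 should come to 0.030–0.050 seconds. A delay near zero, or phase fixed at 0° or 180°, points to contamination, and you should call that person unmeasurable. Look for consistent phase across depths too.

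4. Cut out the modulated segments, each 80 cycles long. Reject the worst 5% by peak-to-peak amplitude and get each survivor's complex Fourier coefficient at 40 Hz.

5. At each depth, form the mean vector m and covariance S of the N real and imaginary pairs. Calculate T² = N·mᵀS⁻¹m, then F = (N−2)T²/[2(N−1)]. Require p < 0.05 with 2 and N−2 degrees of freedom, and compare random halves.

6. Give the smallest significant depth as an upper bound, along with the noise (SD/√N, typically tens of nanovolts). Point out any deeper condition that failed. Amplitude changes too little to justify extrapolation.

A miss does not establish absent encoding. Support is limited to adults, one manufacturer, one apical electrode and depths of at least 25%, so collect behavioral thresholds before claiming anything about perception.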